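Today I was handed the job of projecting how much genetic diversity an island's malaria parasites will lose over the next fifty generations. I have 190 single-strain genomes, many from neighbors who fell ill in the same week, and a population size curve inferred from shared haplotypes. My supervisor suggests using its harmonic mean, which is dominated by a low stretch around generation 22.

Neighbors infected together may carry sibling parasites. Their segments, under 1.5 generations old, could partly explain this IBDNe low, even with flawless calls, so I might overpredict diversity loss. Lengthening the cutoff would spare those segments and damage the older estimates. Excising them helps greatly in simulations, but I can't date mine. I'll prune pairs at several thresholds between half and a quarter of the genome shared, and report the range of projections. That shortcut is unvalidated and other groups' results vary, so I'll first test it against a known, smooth simulated history.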